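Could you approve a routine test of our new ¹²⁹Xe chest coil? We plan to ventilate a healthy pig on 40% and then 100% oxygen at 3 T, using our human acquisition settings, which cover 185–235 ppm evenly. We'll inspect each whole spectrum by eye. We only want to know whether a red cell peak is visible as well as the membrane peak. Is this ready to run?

Human settings applied to a pig made me pause, since borrowed expectations mislead when the answer depends on a property that differs between the groups. Peak position is one such property. The pig red cell shift falls with oxygenation, opposite to ours, and apparently drops about 2 ppm between your two mixtures even with arterial hemoglobin saturated. Anyone inferring oxygenation from it needs a pig calibration against arterial oxygen pressure.

You, however, are asking only whether the peak is there. Moving from about 209 to 207 ppm leaves it well inside your band and some 10 ppm from the membrane peak, which stays near 197. You also have no fitting bounds that could exclude it. The movement won't take the peak out of view, though at 100% oxygen it may look like a shoulder on the membrane peak, so run the test as written.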